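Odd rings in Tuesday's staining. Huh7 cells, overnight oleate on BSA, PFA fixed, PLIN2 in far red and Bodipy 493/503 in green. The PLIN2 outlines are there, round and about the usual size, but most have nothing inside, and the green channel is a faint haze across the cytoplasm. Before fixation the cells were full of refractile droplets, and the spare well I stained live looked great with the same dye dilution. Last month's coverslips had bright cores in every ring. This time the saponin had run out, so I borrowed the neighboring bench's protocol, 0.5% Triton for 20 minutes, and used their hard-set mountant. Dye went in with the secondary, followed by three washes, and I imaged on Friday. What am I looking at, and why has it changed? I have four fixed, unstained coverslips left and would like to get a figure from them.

Those are almost certainly real droplets with their lipid extracted. PFA fixes the PLIN2 coat but not the neutral lipid, so 20 minutes in 0.5% Triton can leave empty shells. Hard-set mountant and the wait until Friday probably added to the haze by letting dye leach out and distorting the droplets.

I'd try this on one coverslip first, assuming the four haven't seen Triton:

- Permeabilize with 0.1% saponin for 10 minutes, and keep 0.05% in the BSA block and antibody solutions, because its effect is reversible.
- If you can't get saponin, use about 20 µg/mL digitonin for 5 to 10 minutes. Failing that, try 0.1% Triton for 2 minutes. Avoid alcohols and Tween.
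- Stain with Bodipy last, at 1 µg/mL in PBS for 15 to 20 minutes, then rinse briefly.
- Mount in PBS or a non-setting aqueous medium with a spacer, seal, and image that day.

Check for refractile droplets in transmitted light before and after permeabilizing. If they survive but the green is poor, the problem is staining or mounting. If the first attempt fails, stain a second coverslip with Bodipy alone, without detergent, to confirm the lipid survived storage and give you a fallback panel. Keep the others in PBS at 4°C meanwhile.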